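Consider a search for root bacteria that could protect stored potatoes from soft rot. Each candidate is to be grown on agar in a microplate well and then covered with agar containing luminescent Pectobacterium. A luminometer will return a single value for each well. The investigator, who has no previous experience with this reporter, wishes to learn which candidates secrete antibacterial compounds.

The weakness of this design is that a well can be strongly inhibited and still emit light. Some potent producers leave a fringe of surviving reporter in an overlay, which may reflect poor diffusion of hydrophobic antibiotics. The instrument includes the fringe in its total, and a useful strain is rejected.

The alternative is to leave the colonies on agar and supply the reporter in liquid. Its value depends on the organisms: errors fall appreciably with Staphylococcus aureus but are similar in both formats with Escherichia coli Xen14.

An unfamiliar pairing therefore begins with a pilot in both formats. Include established producers, one of them making a hydrophobic antibiotic, together with a rapidly growing nonproducer, reporter alone and blanks lacking reporter. Measure and photograph the wells at 24 and 48 hours. Set the hit ceiling four blank standard deviations above the blank mean. Even nonproducers can approach this ceiling, so the screen itself needs triplicate wells and independent confirmation.

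For the potato collection, select broth if the pilot puts the producers at background and the nonproducer comfortably above it.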